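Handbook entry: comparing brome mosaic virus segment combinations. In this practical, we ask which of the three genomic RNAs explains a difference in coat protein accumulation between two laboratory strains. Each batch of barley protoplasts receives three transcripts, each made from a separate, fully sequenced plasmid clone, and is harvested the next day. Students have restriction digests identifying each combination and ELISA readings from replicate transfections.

1. Accept the assigned genotypes. Hidden parental segments and unnoticed mutations are concerns in stocks cloned from mixed infections and then passaged. These cells received one sequenced version of each RNA directly, so recloning and resequencing are unnecessary.
2. Match the digests to the labels, because tubes can be swapped.
3. Compare combinations differing in one RNA, because this isolates its contribution. Use separate transfections as replicates, since uptake varies.
4. Attribute the difference to the RNA whose exchange consistently shifts accumulation in both directions, and report the effect with its confidence interval.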